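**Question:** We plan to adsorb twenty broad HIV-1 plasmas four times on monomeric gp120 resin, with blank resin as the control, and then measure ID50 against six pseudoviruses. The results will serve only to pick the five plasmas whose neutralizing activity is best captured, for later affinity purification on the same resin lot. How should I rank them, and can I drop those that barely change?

**Best answer:** You are using a lone subunit to catch antibodies against a larger complex, and isolated parts can miss partners that bind the whole. That matters when failed capture is used to exclude an epitope. Plasmas dependent on the N332 glycan supersite can resist gp120 depletion, possibly through trimer preference or differing glycans. Reports are mixed, so anyone mapping sites should check with single and double glycan knockouts in several backgrounds.

You, however, are choosing material for that very resin. An antibody that passes through the screen will also pass through the purification, whatever its epitope, so a low score answers your question correctly.

Divide control ID50 by treated ID50 for each virus, and count ratios above two as effects. Rank by median ratio, break ties by the fraction of viruses affected, and drop the plasmas that barely change.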